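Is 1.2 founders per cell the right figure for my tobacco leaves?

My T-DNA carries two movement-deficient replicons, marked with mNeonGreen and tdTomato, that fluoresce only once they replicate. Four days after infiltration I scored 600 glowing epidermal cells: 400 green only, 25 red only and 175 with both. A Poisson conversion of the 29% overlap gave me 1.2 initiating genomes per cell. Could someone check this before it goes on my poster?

Your counts imply about twice that. The conversion assumes both colours found replication equally often, which sharing a T-DNA does not guarantee. Your 400 against 25 shows a strong skew, and skew reduces overlap just as a tighter bottleneck would.

Estimate each colour's Poisson mean instead. Green is ln(1 + both/red-only) = ln(1 + 175/25) = 2.08. Red is ln(1 + both/green-only) = ln(1 + 175/400) = 0.36. Put their sum, 2.4 founders per cell, on the poster beside the green share of 85%, with intervals from resampling whole leaves.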